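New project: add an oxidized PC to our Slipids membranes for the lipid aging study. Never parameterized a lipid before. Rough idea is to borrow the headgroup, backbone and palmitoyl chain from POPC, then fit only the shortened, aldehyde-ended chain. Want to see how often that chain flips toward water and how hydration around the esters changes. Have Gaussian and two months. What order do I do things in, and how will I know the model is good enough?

Your plan is sound, and two months is enough. Spend the first week checking for published parameters (search PoxnoPC and POVPC) and running a pure POPC control.

Borrow from the original Slipids POPC. The 2020 update improves headgroup and glycerol order but worsens sn-1 order and puts both esters at one depth, which could bias their hydration. Area per lipid won't reveal this, so check your control's C2 and C3 order parameters against NMR for each hydrogen, and confirm that the sn-1 ester sits deeper than sn-2.

In weeks two and three, parameterize a small capped fragment of the aldehyde chain. Keep Slipids types wherever possible, borrowing missing aldehyde terms from CGenFF. Derive RESP charges over many conformers, matching the Slipids papers' B3LYP/cc-pVTZ protocol and solvent treatment, and keep the lipid neutral. Fit the torsions near the aldehyde last, using relaxed scans in 10 to 15 degree steps, because they depend on the charges.

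Use week four to validate on butanal or hexanal. Aim for liquid density within 2%, and hydration and water-to-alkane transfer free energies within about 2 kJ/mol of experiment. Transfer matters most, since that much error can shift the flipped population about twofold. If it misses, revisit the aldehyde charges and Lennard-Jones terms, then refit the torsions.

Spend the second month on 128 lipids with 10 to 20% oxidized PC, running three replicas of at least 500 ns, some starting with chains buried and some exposed. Count flips using two depth thresholds to exclude jitter, and count waters within 0.35 nm of each ester carbonyl oxygen. The model is good enough when the starts converge, the membrane thins as expected, and your conclusions survive small charge changes. Repeat a key run with the update if they hinge on differences between the esters.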